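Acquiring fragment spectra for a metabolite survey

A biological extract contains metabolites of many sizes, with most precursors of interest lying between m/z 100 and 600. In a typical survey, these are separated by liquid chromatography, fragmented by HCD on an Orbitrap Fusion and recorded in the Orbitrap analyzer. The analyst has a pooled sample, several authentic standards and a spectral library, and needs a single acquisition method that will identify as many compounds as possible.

The key decision is where the fragment scan begins. A first mass of m/z 50 seems to capture everything, and it serves well on a Q Exactive. On the Fusion, however, detection can fall away above a limit set by that choice:

Upper useful m/z ≈ 5 × first mass.

The probable cause is inefficient transmission across a wide range. A scan beginning at 50 thus gives poorer spectra for precursors beyond about 250. The familiar allowance of fifteen times the first mass is about three times too generous here.

The fivefold ratio rests on limited positive-mode evidence, and laboratories report mixed results, so the procedure includes a local check.

1. Set a provisional first mass of 85, which gives a useful range extending to roughly 425. This is not a sharp cutoff.
2. Identify the heaviest fragment required. If it lies well beyond that range, divide its m/z by five and test a start near the result.
3. Decide whether fragments below 85 matter, such as the amino acid ions at 70, 72 and 84. If so, add a scan or injection from 50 for precursors under about 250. Very large precursors may need their own higher start. Validate either split.
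4. Run light, intermediate and heavy standards from 50, 70, 85 and 100 at constant collision energy and ion filling settings. Compare absolute intensities of heavy fragments and residual precursor. Ions that return as the start rises were being lost to the scan range, even if the spectrum looked overfragmented. Adopt the lowest start that retains the required ions.
5. Now optimize collision energy. Stepped normalized values of 10, 30 and 50% are a sensible default, and a precursor at 15–45% of the base peak usually marks an informative spectrum.
6. Plot the spectra head-to-tail against references over their common range. Examine heavy compounds on their own, since good matches for light ones can conceal losses.

Do not assume that this limit extends to MS1 scans, ion trap detection or newer Tribrids.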